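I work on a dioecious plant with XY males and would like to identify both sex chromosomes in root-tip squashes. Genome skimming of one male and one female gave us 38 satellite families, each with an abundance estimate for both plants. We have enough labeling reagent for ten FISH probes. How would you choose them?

Read abundance adds together copies from every chromosome and discards their locations. Your normalized male/female ratio is roughly R = (A_male + X + Y) / (A_female + 2X), with A the autosomal total. A family near 1 can therefore hide a bright Y block or occupy different arms of X and Y. A huge male excess can simply be one plant's autosomal array.

Choose at least five probes regardless of R. Start with families on relatives' sex chromosomes, then those sharing a RepeatExplorer supercluster with ribosomal DNA, then clearly tandem families of both top and moderate abundance (about 0.1–0.25% of the genome).

Use up to five for R ≥ 2, no female reads or R < 0.75, beginning with the most abundant in each direction. Keep rare, strongly male-biased families in contention as possible Y-exclusive probes.

Compare site number, arm, position and intensity in several plants per sex, including both sequenced plants, and orient shared signals with a second color. This allocation rests on a few animal species, so let your slides decide. A barely differentiated pair may yield no marker.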